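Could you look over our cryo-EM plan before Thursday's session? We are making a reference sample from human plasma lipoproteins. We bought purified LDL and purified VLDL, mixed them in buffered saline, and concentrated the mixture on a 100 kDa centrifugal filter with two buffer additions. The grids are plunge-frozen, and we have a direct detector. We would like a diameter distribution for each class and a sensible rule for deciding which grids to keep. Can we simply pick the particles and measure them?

Yes, pick and measure both classes as usual. LDL becomes hard to see when whole plasma is concentrated on a 100 kDa filter, because immunoglobulins, fibrinogen and much albumin stay behind and overlap the particles in projection. You loaded purified lipoproteins in saline, so there was no bulk plasma protein for the filter to retain. You need no further cleanup, and a 35 nm size exclusion column would only deplete your LDL.

1. Record pilot images as aligned movies. Reasonable starting settings are 0.55 nm pixels, −5 µm defocus and about 32 electrons/Å².

2. Keep grids with thin vitreous ice and distinct, well-separated particles of both classes. LDL should measure about 18–25 nm, and VLDL should appear as filled spheres of roughly 30–80 nm without a bilayer. It is fair to require visible LDL in this sample. If it is missing, check the concentration, the ice and whether particles have collected on the carbon.

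3. Count each class in the pilot images. Divide the number of particles you want by the mean count per image, and let the scarcer class set the length of the session.

4. Annotate some images by hand, and use them to set up automated detection for both classes. Measure round particles with a Hough circle transform, which tolerates incomplete outlines and helps reject carbon edges. Multiply the radius in pixels by twice the pixel size to obtain the diameter.

5. Compare the automated picks and diameters with separate hand-annotated images, checking both false picks and missed particles.

6. Report a histogram, median and spread for each class, along with the number of particles measured.

Do not convert counts per image into solution concentrations, since particles can adhere to the support. With that ordinary caution, you can report your LDL diameters as measurements of identified LDL.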